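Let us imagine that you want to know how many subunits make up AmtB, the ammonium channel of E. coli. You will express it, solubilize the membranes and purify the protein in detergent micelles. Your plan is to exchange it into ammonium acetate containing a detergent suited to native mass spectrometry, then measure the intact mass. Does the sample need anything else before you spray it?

No, it doesn't. Some of you will be thinking of glycerol, so let us recall where that helps. When you spray vesicles taken directly from E. coli, with no detergent, including 5% glycerol lets you detect considerably more protein species. In that experiment the proteins arrive at the emitter along with their native membrane.

Now look at where our channel is. It sits in a micelle. The detergent has already extracted it, and we have just one purified protein to weigh. Whatever lies behind the benefit in vesicles, it gives us no reason to alter a sound procedure for micelles.

So exchange the protein into about 200 mM ammonium acetate, with detergent at roughly twice its critical micelle concentration. Let that step remove the salts and any glycerol from the purification. Raise the collisional activation until the detergent falls away and the charge states resolve, stopping before the complex breaks apart. Divide the intact mass by the subunit mass, and you have your answer. Run this one without glycerol, in the ordinary way.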